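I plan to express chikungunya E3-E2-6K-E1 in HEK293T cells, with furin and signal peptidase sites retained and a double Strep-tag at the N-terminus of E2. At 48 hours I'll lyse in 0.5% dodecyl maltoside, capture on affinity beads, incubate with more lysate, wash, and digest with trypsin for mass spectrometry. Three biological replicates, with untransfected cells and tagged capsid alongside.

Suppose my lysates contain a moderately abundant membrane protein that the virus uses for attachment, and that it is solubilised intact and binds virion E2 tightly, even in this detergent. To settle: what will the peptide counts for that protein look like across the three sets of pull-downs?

The counts depend first on whether the bait resembles virion E2. Expressing the whole envelope polyprotein lets the E3-E2 precursor fold with E1, and the retained cleavage sites allow normal maturation. Some bait will be immature, but a useful share should be mature E2-E1, which mild dodecyl maltoside should preserve.

The tag could disturb folding or cover the attachment site. To erase the signal, however, it would have to disable nearly all of an abundant bait. The alphavirus E2 N-terminus is exposed, is normally joined to the larger E3 during folding, and tolerates sizeable additions. A short, flexible double Strep-tag is therefore unlikely to prevent binding.

Detergent could also separate spikes into heterodimers, weakening a contact that spans neighbouring subunits. Yet binding is stated to be tight in this detergent, bait is concentrated on the beads, and the second lysate incubation supplies more partner. Reduced recovery is more plausible than complete loss.

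The protein should therefore be clearly enriched in all three envelope pull-downs, with several distinct peptides and, as a rough estimate, several to tens of spectral counts per replicate, depending on its size and the instrument. Counts will probably be below those for E2 and E1. The untransfected and capsid pull-downs should give zero or a few background counts, because their lysates contain the protein but their beads have no E2 to retain it.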